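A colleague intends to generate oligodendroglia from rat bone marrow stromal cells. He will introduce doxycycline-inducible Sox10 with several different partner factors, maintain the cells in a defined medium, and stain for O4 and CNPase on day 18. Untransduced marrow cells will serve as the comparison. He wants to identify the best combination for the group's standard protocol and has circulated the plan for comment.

An O4 signal in a transduced culture can come from conversion or simply from the Sox10 transgene switching on the antigen. In adult rat adipose stromal cells, Sox10 alone gives proliferating O4-positive cells that never take on the branched shape. Those cells also express CNPase before any treatment. Marrow cells might behave likewise, and untransduced controls would not expose the Sox10 effect.

For the adipose cells, one can count small, branched cells carrying myelin-associated glycoprotein (MAG) after at least three to four weeks. Whether this transfers to marrow needs testing.

He should grow vector-only, Sox10-only and Sox10/Olig2/Zfp536 wells for six weeks, then make that count. If such cells are largely restricted to the three-factor wells, he can rank combinations by MAG and shape against both controls, and confirm the best by axon ensheathment with doxycycline present.

Any other outcome could reflect a failed marker or failed conversion, so it eliminates nothing. He should then verify transduction, wait longer if everything is negative, and try Mbp and Mog qPCR relative to Sox10 alone.

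I recommend replacing the day-18 comparison with this six-week test.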